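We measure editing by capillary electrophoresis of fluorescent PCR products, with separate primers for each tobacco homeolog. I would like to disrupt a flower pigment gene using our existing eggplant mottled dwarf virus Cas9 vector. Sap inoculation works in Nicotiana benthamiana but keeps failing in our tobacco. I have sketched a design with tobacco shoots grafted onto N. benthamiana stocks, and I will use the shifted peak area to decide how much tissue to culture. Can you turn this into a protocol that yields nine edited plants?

Reverse your sketch so that tobacco is the rootstock. Although a tobacco shoot looks like the natural sink for virus, expect about three times more editing with tobacco underneath, probably because it becomes more thoroughly infected. Your instrument does not change this. The evidence is limited, so a few reverse grafts would make a useful check.

1. Work under insect-proof containment with healthy plants six to eight weeks old, matched for stem width.
2. Decapitate the tobacco, leaving several leaves and their buds. Split the stem about 1 cm, insert an N. benthamiana wedge, and wrap the union.
3. Heal for seven days at 27°C and 80% humidity in continuous light, then move to 25°C with 16-hour days.
4. Rub fresh sap from vector-infected N. benthamiana onto two scion leaves and rinse.
5. Keep the tobacco side shoots. Expect scion symptoms in about two weeks and tobacco symptoms two weeks later. Collect young symptomatic tobacco leaves after another week.
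6. For each homeolog, divide shifted peak area by total product peak area. Confirm by sequencing that you resolve single-base indels, and choose the most edited leaves.
7. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks. Root shoots without hormone for about three weeks.
8. Size that culture using half the leaf value. Peak areas count DNA from infected cells, which apparently make shoots less readily. If leaves read 50%, expect about a quarter of plants to be edited. Nine then require 9/0.25 = 36 regenerants on average, so aim for about 50.
9. Genotype every target copy and test for virus by RT-PCR. Keep infected edited plants as well, because their seed can give virus-free progeny. After selfing, confirm both virus loss and inheritance, since chimeric edits may not transmit.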